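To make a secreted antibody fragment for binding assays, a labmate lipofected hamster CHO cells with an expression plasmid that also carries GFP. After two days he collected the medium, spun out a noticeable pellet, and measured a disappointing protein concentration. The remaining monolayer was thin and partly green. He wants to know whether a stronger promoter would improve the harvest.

A protein harvest comes from cells that both express the plasmid and stay alive, and his pellet suggests that many died. Lipofection can provoke apoptosis, which a stronger promoter would not prevent. Before recloning, he should add the caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and keep it there for the full 48 hours. This may increase both survival and the expressing fraction. The benefit is unproven for hamster cells and secreted products, so he should compare protein yield and live green counts against matched DMSO in triplicate.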